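Whatever accompanies a sample can smother the reaction meant to detect it. DNA extracted from a sheep's nose, for example, can inhibit the PCR test for a respiratory bacterium so badly that a tenfold dilution finds more carriers than the neat extract. The obstacle is possibly the mass of unrelated DNA collected on the swab.

Chemists meet something similar when measuring plasma metabolites by mass spectrometry. Stripping out most of the sodium strengthens many signals, though not all, probably because salt hinders molecules from becoming detectable ions. In either field, a treatment that adds no target can make more of it visible.

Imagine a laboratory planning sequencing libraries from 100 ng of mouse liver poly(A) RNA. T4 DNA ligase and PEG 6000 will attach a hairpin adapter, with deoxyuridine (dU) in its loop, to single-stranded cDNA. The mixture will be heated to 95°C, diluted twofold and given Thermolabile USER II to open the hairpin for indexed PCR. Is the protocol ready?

Nothing is removed between two enzyme steps, so the second inherits everything from the first, including anything that hinders it. The used ligation mixture resembles the swab extract or the salty plasma, and hairpin opening is the vulnerable reaction. Since unopened molecules copy badly, the library will represent far fewer original RNAs than it should. The veterinary remedy cannot simply be borrowed, because twofold dilution leaves this problem in place.

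Two changes are needed. Even with a well-placed dU, USER II cleaves only about 10% of ligated product in the heated mixture, against roughly 97% of the same adapter free in ligation buffer. Something carried over is probably to blame, although its identity is unknown. Pass the ligation through a silica column suited to short single strands, accepting a loss of about 9%, and digest in fresh CutSmart buffer with 2 units of enzyme for 15 minutes at 37°C. Also move the dU into the paired stem, where cutting is more efficient. Together these changes should bring cleavage to about 86%.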